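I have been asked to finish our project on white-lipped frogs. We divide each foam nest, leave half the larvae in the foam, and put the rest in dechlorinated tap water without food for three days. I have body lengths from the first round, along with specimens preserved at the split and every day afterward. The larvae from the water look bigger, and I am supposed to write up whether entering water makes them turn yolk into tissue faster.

Before I credit yolk, I need to know that yolk was all they had. Larvae can swallow microbes and debris in water that looks clean, filling their guts and producing feces within two days while their nest-bound siblings stay packed with yolk. Length cannot separate that from faster yolk use.

So my main job is to inspect both groups. I will photograph every specimen from below under the dissecting microscope, open opaque bellies, and score yolk, foreign contents and feces separately, with the foam siblings as my reference.

Then I will ask which came first, the size advantage or the foreign material. Only samples from before ingestion can support a claim about yolk conversion. For those, I can calculate efficiency by clutch and treatment as dry tissue gained divided by dry yolk lost, excluding gut contents.

If the advantage appears only afterward, I will report greater growth in water and name yolk use and incidental feeding as possible causes. Evidence for such feeding is thin, and even a full gut will not tell me how much growth it supplied.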